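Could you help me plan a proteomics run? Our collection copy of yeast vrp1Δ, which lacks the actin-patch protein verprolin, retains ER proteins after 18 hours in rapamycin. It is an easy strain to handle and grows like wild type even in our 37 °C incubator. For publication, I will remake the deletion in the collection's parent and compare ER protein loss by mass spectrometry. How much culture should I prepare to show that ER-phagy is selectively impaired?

Hold off on scaling up. Verprolin nulls are normally temperature sensitive, so your copy has probably acquired a suppressor. Expect the remake to be sick, even in the same parent, and to survive overnight rapamycin poorly. Bigger flasks would only supply more dying cells to the spectrometer. This is an inference from growth, so test it while building the alternative.

1. Spot the parent, collection copy and fresh knockouts at 25 °C and 37 °C. Count dead cells after three and 18 hours of treatment.

2. Make acute depletion your main experiment. Try a Vrp1 degron with 250 µM auxin, or inhibit Arp2/3 with 250 µM CK-666, for 90 minutes before adding 200 ng/mL rapamycin. Confirm loss of protein or function, and include vehicle and auxin-treated untagged controls.

3. Read out early, because acute inhibition can also kill overnight. Image the percentage of Atg11 puncta carrying Atg40 at zero and three hours, looking for blunting of the normal, roughly threefold increase.

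4. That reports only an early step, so reserve overnight proteomics for a milder mutant such as myo5Δ. Check selectivity by confirming normal GFP-Atg8 cleavage.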